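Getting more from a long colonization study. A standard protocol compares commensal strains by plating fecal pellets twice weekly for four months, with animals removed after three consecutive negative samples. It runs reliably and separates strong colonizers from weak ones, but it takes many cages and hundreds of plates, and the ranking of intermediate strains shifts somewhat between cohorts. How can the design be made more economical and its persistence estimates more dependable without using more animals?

The biggest gain would come from testing strains together in the same mice. Give each a neutral chromosomal barcode, or use existing sequence differences, and dose equal mixtures of about five to ten strains, including strong and weak references. Each strain is then measured in many more animals, and comparisons within a mouse remove much of the cage and cohort variation. Multiply amplicon sequencing proportions by total marked CFU to estimate abundance, normalize to the sequenced inoculum, and use two independent barcodes per strain to expose tag effects or stray mutations.

Pools measure competitive persistence, however, so reserve some mice to confirm the important rankings singly. If strains inhibit each other or share a niche, or persistence alone is the question, keep single-strain groups and run every strain in every cohort. In either design, randomize across litters and favor two or three mice per cage, since coprophagy makes the cage the real replicate.

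Sample where the information is: days 1, 3, 7, 10 and 14, weekly to week eight, then every two weeks. That roughly halves the collections. Spotting 10 µL dilutions fits a whole series on one plate, with full spread plates kept for counts near the limit. Weigh pellets, collect at a fixed hour and freeze a spare.

Replace the rule of three negatives, which probably contributes to the shifting ranks. Intermediate strains hover around detection, so chance can remove an animal that is still colonized. Pellets also measure only shedding, and a strain can remain in the gut through weeks of negatives. Keep those mice to the common endpoint on monthly sampling, and check negatives by broth enrichment. Then plate a final pellet and weighed contents of the proximal small intestine, ileum, cecum and colon separately from every mouse, since strains may persist in different regions. Pairing these counts shows how often your strains are carried without detectable shedding. Report shedding duration and final carriage separately.

Finally, compare decline rates or area under the log abundance curve, using a mixed model with mouse, cage and cohort effects and treating negatives as censored. Report intervals and tiers, because some intermediate strains may really be tied. Before changing anything, thin your existing data to the proposed schedule and see whether the conclusions hold.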